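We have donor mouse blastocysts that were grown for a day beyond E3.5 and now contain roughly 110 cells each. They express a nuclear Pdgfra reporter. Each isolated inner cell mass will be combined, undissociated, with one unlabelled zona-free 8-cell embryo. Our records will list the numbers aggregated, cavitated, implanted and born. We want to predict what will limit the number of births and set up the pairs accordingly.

Start with what a birth requires. The embryo needs a complete trophectoderm, and a donor this old cannot make any. Host cells must therefore enclose it entirely.

Next, the donor has two different surfaces, epiblast and polarised primitive endoderm. Blastomeres can surround endoderm that they touch from the outset. Endoderm facing away stays exposed, probably because host cells have become polarised trophectoderm by the time they reach it, though that mechanism is unproven.

Both arrangements cavitate and implant, so those columns conceal the difference. Only births reveal it. If a fraction f of pairs start with endoderm against the host, and these survive with probability s, then N transfers yield roughly N × f × s pups, because reversed pairs add essentially nothing.

Random pairing leaves f to chance, so drive it towards one. In M2 with 300 µg/ml phytohaemagglutinin, turn the reporter-positive face to the blastomeres before allowing contact. Rinse, culture in KSOM and recheck the position. Confirm enclosure by CDX2 staining in a pilot batch. Even then, expect only a minority of transfers to reach term.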